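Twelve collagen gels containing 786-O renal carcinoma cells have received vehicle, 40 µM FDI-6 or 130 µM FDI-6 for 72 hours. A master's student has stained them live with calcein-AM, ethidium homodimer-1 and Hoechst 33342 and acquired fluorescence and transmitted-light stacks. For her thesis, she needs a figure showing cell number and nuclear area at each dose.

**Can she count Hoechst objects as cells?**

She cannot assume so. High-dose FDI-6 can leave roughly half the cells without a visible nucleus, and ethidium may not label them. They would silently vanish from her count, while fragments would be counted as extra cells. Measuring only intact nuclei would also understate the damage.

**How should she build her table?**

She should segment calcein bodies without nuclear seeds or roundness filters, add ethidium-positive cells, and flag bodies seen only in transmitted light. Each body gets one row, with inseparable colonies listed separately. She then assigns independently segmented DNA to bodies and scores each nucleus as intact, fragmented or undetectable. Fragment areas are summed, and undetectable nuclei have their area left missing.

**What belongs in the figure?**

For each gel, she should show total cells, the fragmented fraction and f, the number without detectable nuclei divided by all cells. Nuclear area goes beside f, since it describes only the remainder. Blinded manual body counts should agree at each dose, and vehicle should give f near zero.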